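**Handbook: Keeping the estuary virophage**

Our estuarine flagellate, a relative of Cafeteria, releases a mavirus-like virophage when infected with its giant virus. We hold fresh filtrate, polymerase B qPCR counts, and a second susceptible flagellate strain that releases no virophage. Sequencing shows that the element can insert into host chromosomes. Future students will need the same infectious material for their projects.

1. Bank carrier cells, because free mavirus-like particles reportedly lose infectivity when frozen. Evidence is thin, so also test thawed filtrate.
2. Filter twice at 0.22 µm and confirm giant virus removal, so that recipients survive.
3. Inoculate the second strain, which contributes no competing virophages, and allow a week for integration.
4. Clone by dilution and cryopreserve qPCR-positive clones to fix the variant.
5. Induce thawed cells with giant virus, then amplify once at low virophage dose, since yields start small. Verify this recovery first, because this species may behave differently.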